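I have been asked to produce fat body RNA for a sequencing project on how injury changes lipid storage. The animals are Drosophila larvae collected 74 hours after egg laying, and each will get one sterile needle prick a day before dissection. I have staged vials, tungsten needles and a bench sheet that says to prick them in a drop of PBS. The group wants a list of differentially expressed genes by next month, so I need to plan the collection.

I will do the pricking under mineral oil. These larvae are pressurized, and in PBS they regularly push gut and fat body out through the hole, even with careful handling. That would damage the very tissue I am sequencing. Wounded larvae and unwounded controls will all stay in oil on ice for ten minutes before going back to food, and I will discard any with protruding tissue. Support for oil is only qualitative, so I will first count extrusions and next-day survivors in a small batch, then size the collection accordingly.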